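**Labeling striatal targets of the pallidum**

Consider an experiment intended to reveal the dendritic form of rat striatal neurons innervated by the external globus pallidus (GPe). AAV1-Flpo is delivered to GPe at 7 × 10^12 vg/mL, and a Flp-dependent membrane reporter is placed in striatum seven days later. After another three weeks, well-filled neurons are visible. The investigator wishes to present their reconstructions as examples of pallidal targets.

First compare where these neurons lie with where each transport route would put them. AAV1 can cross synapses anterogradely or enter axon terminals and travel backward, so a filled cell is ambiguous. Nor does the much heavier striatum-to-GPe projection settle the matter, since these conditions appear to label chiefly recipients. Experience varies among laboratories, and local verification is needed.

Prepare two references. Anterogradely labeled GPe boutons should favor matrix over striosomes about five to one. Verify that they contain VGAT rather than VGluT1 or VGluT2, because motor cortical and thalamic axons share that preference. For the retrograde reference, place 5% FluoroGold at the same GPe site in other rats and allow at least four days. Expect similar densities in both compartments.

Define striosomes by mu-opioid receptor staining, sample equal neighboring matrix areas within the reporter's spread, and compute each animal's matrix/(matrix + striosome). A pronounced departure from FluoroGold toward the bouton distribution supports the description "putative recipients," provided a constitutive reporter in the same capsid labels striosomes. Establishing input to any particular neuron requires optogenetic recording.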